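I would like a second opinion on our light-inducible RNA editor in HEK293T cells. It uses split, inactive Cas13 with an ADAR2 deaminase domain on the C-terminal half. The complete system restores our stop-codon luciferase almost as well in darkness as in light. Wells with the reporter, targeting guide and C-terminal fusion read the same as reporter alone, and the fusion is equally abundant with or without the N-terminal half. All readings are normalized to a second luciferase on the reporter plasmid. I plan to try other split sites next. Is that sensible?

Yes, go ahead with the split sites. Changing them would miss the problem if an overexpressed hyperactive deaminase were editing the reporter unaided, which shows up as signal even when the other Cas13 half is missing. Your fusion, at the same abundance and with its guide present, leaves the reporter at baseline. The background appears only when both halves are there, which points to their coming together in darkness.

Build a few alternative splits, keeping the deaminase, guide and dimerizer unchanged. Transfect each in paired dark and illuminated plates, check that expression is comparable, and normalize as you already do. Handle the dark plates under light that does not activate your dimerizer. Rank the constructs by light signal divided by dark signal, and keep the best one that still gives enough induced editing. If every split stays leaky, try a dimerizer with weaker dark binding.

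Confirm your choice by sequencing RT-PCR products from both plates, dividing the guanosine peak by the sum of the adenosine and guanosine peaks.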